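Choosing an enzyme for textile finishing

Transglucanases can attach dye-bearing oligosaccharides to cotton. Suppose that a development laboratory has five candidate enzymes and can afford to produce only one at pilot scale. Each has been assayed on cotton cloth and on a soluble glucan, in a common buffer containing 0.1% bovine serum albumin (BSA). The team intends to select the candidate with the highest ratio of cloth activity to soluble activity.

This ranking may reward whichever enzyme sticks least. Low BSA can selectively depress activity on cotton, probably through adsorption, whereas about 3% can relieve the suppression. Because generality is uncertain, titrate every candidate from 0 to 10% BSA on both donors at fixed loading.

Measure retention at each dose as well. Hold enzyme on moist cloth overnight without acceptor, elute for six hours, and assay on soluble glucan. Recovery is eluted activity divided by that of an identically handled, cloth-free control. Rank candidates only where cloth activity has plateaued, stating the BSA required.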